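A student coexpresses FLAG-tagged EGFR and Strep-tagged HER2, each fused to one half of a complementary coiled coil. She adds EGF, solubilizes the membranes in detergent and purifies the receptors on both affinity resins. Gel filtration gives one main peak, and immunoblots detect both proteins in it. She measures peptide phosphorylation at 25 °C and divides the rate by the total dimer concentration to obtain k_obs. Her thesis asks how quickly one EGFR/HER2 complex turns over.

**Question 1. Can she report k_obs as the heterodimer's turnover, or at least as a lower bound?**

She can do neither. EGF drives EGFR to bind itself much more strongly than it binds HER2. Despite the tether and both resins, homodimers can remain about as numerous as heterodimers, although how they persist is unclear. They elute together, and the mixture lights up both blots. Faster homodimers inflate the rate and slower ones depress it. In an equal mixture, the true value lies anywhere between zero and 2 × k_obs.

**Question 2. How does she find out what she assayed and correct the rate?**

She first gauges the competition by running differently labeled receptors on fluorescence-detection gel filtration, with and without EGF and tether. The essential step is then to measure R, the molar ratio of EGFR to HER2, in the assayed pool by quantitative mass spectrometry, checking individual fractions for drift. Provided only these two dimers occur, the heterodimer fraction is f = 2/(R + 1).

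Cryo-EM gives an approximate cross-check if she counts both species before rejecting classes. Heterodimer ectodomains tend to tilt relative to the micelle, whereas homodimers stand upright.

She then measures homodimer turnover, k_AA, under matched conditions and computes k_AB = [k_obs − (1 − f) × k_AA]/f, propagating the error in f. If R were 3, this would reduce to 2 × k_obs − k_AA.

**Question 3. How can she test the answer independently?**

The calculation rests on an untested assumption that the dimers act independently. She should compare it with a preparation in which a flexible linker replaces EGFR's dimerization arm, precursor residues 266–281. This disrupts homodimers but spares HER2 binding and phosphorylation. Replacing HER2's arm, residues 270–285, impairs both and supplies a negative control. Neither variant is validated for purification or kinetics, so she must remeasure R. Her final rate applies to tethered complexes in detergent.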